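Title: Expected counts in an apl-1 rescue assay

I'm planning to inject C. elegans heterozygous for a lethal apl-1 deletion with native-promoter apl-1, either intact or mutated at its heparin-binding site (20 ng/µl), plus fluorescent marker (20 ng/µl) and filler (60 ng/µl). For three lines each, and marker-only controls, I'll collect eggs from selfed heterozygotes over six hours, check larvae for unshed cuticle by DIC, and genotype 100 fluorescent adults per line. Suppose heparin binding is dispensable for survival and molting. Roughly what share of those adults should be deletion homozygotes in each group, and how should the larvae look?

A selfed heterozygote produces one-quarter deletion homozygotes, and an extrachromosomal array is inherited independently of that genotype. Homozygotes normally die around the first molt, so they appear among fluorescent adults only if the array rescues them.

Arrays are multicopy, and excess APL-1 can slow development and reduce movement and brood size. To mislead you, though, it would have to remove one genotype preferentially. All the siblings you count carry the same array, both constructs go in at the same modest concentration, and three lines each will expose an odd one, so the expectation holds.

**With either intact or heparin-site mutant apl-1, expect about 25% homozygotes**, or roughly 17 to 33 per 100 from sampling alone. Mosaicism may put some lines a little lower. Fluorescent larvae in both groups should generally shed their cuticles cleanly and look alike by DIC.

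**With marker alone, expect no homozygous adults**, and about two heterozygotes per wild type. Roughly a quarter of those larvae should arrest at the L1-to-L2 molt with unshed cuticle.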